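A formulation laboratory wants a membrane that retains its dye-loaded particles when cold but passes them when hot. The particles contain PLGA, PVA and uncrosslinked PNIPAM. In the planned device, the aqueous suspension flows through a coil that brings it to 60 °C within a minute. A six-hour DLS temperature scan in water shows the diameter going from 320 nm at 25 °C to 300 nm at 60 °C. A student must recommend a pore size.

**1. What is the tempting answer, and why is it unsafe?**

Most people would look for a cutoff between 300 and 320 nm and decide that the gap is too narrow. However, the scan averaged about 0.1 °C/min. Uncrosslinked PNIPAM particles end up smaller when heated quickly, and in water that difference persists. The coil might roughly halve their diameter.

**2. Which measurement should guide the choice?**

At the working concentration, read five times at 25 °C, heat directly to 60 °C, wait about 30 seconds and read five times again. Use at least 10 °C/min, ideally matching the coil. Confirm recovery over three to five cycles. Choose a pore size between the cold and hot distributions and test it by filtration, since the response varies with formulation. Find the switching temperature in a separate stepped scan.

**3. What must accompany the recommendation?**

State the achieved heating rate, distribution weighting, medium and time since heating. A saline feed would need its own prompt readings and a water control, because aggregates could grow for hours and block the membrane.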